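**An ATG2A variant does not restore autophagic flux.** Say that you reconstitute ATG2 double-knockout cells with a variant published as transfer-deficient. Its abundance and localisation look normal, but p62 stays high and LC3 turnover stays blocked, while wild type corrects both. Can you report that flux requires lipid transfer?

First compare membrane tethering by purified variant and wild type. Bench experience says to expect such variants to tether poorly in vitro, and normal abundance and localisation do not test this. At around 250 nM protein, monitor absorbance at 405 nm for tethering and NBD dequenching for transfer in the same wells, with protein-free and liposome-free controls. Losing transfer alone supports your interpretation, whereas losing both leaves the required activity unidentified. If tethering is low or cannot be assayed, report that the block fits a transfer requirement but could also reflect impaired tethering.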